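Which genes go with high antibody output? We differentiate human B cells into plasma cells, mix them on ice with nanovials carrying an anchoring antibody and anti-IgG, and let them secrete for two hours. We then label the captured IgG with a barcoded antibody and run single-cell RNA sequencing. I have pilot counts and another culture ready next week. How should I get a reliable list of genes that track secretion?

Fix the secretion measurement before correlating anything with it. Plasma cells release some IgG even on ice, and during bulk loading it lands on other cells' nanovials. Non-secretors then acquire barcode counts, which weakens real gene associations. Washing will not remove IgG that is already captured.

Next week, add unconjugated anti-IgG at about 25 µg/mL to the washed, chilled cells before they touch the nanovials. Leave it in for the hour of loading on ice. Rinse twice with 1 mL of cold buffer on a 20 µm strainer, since leftover blocker would compete for the real signal.

Then collect secretion at 37 °C for only about 30 minutes. Two hours may saturate the nanovials, erasing the difference between moderate and high producers that your gene list depends on.

The dose is only a starting point, so first compare blocked and unblocked loading by flow cytometry. Nanovials holding IgM or IgA cells should dim while the bright population remains. After that, sequence and correlate expression with barcode counts among IgG cells.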